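An inhibitor can reach beyond the process on its label, and whatever else it changes ends up in the same measurement. Take aminooxyacetate, used to stop bacteria making hydrogen sulfide. Cultures can release more gas instead, probably because the drug also disables sulfide-consuming enzymes that use the same cofactor, while other producers carry on.

Or take bafilomycin, used to halt digestion in lysosomes so that arriving proteins become visible. After long treatment, a Golgi protein bound for lysosomes can pile up in the Golgi. The drug's target pump acidifies that compartment too, so departure probably stalls. In each case, the observer unknowingly sees a neighbouring process respond.

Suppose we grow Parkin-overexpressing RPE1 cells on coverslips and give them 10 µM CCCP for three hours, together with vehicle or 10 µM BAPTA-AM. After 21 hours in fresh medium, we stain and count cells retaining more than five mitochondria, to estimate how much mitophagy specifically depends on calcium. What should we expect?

Our intended target is a calcium signal, and the neighbour, like those sulfide consumers or Golgi export, is general autophagy. The earlier side effects hid a contribution. But autophagy helps remove mitochondria, so inhibiting it enlarges the apparent contribution. Expect a strong block, and an overestimate.

Here is what analogy couldn't tell you: 10 µM BAPTA-AM suppresses autophagic flux in this line, whereas 5 µM gives a weaker clearance block with no detectable flux change. So run vehicle, 2.5, 5 and 10 µM, with and without CCCP. Give paired wells 200 nM bafilomycin or none for two hours, and blot for the autophagosome marker LC3-II. We are asking only how much was being turned over, which the difference reveals. Count mitochondria at a dose where turnover matches vehicle.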